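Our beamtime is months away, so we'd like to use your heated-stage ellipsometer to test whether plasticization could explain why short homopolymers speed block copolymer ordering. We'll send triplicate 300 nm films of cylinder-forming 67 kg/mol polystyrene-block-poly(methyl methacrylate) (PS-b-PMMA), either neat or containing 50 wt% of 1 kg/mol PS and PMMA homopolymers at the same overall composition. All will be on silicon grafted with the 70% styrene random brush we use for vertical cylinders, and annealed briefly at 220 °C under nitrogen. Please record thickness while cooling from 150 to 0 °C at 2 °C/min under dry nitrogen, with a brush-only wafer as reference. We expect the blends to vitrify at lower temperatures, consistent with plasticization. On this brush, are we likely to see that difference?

To see that difference, you need the short chains to lower the glass transition appreciably, to remain in the film, and to give a signal that the substrate doesn't mask.

Your neat blocks should vitrify at roughly 100 to 120 °C, whereas 1 kg/mol PS and PMMA do so much nearer room temperature, depending on end groups and tacticity. Chains this short should mix throughout their matching domains, and a Fox estimate at 50 wt% puts the blends around 50 to 75 °C. The two domains' transitions may merge into one broad bend, but cooling from 150 to 0 °C should leave a usable baseline on both sides. Dry nitrogen prevents water from plasticizing the PMMA or condensing on it.

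The brush may not be equally neutral for the blend and the neat copolymer, so cylinder orientation could differ. That could alter the expansion slopes, but should barely move the temperature at which they change. The brush and the interfacial material it influences amount to perhaps 10 to 20 nm against 300 nm, too little to hide a shift of tens of degrees, and your reference accounts for the brush's own expansion.

The least certain point is whether the blend is still 50 wt% after reaching 220 °C. The shortest oligomers can evaporate, and a long vacuum bake would concern me. However, chains of about ten units have very low vapor pressures, and your anneal is brief and under nitrogen, which slows their escape. Even losing half the additive would leave 33 wt% and an expected depression of around 25 to 30 °C.

You are therefore likely to see clearly lower vitrification temperatures in the blends on this brush. That would be consistent with plasticization, though it wouldn't establish how much of the faster ordering it explains. Please send the films as planned.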